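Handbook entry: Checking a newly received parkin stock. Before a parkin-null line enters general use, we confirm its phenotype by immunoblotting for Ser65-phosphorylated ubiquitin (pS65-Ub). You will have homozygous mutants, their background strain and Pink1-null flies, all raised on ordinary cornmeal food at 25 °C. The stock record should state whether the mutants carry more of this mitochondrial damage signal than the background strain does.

Run this check on detergent lysate of entire flies. A crude mitochondrial preparation can hide most of the elevation and make a good stock look wrong. The signal lies chiefly on enlarged, broken mitochondria in muscle, which may sink with the debris or shatter into pieces too small to pellet. Neither route has been demonstrated.

1. Collect ten males per tube, all 2–3 days old, because the signal climbs with age.
2. Chill RIPA buffer (50 mM Tris pH 7.4, 150 mM NaCl, 1% NP-40, 0.5% deoxycholate, 0.1% SDS). Add protease and phosphatase inhibitors to protect the protein and its phosphate.
3. Drop the flies straight into 180 µL of buffer with 1.4 mm ceramic beads. **This step decides the result, because detergent must release the signal before any pellet is discarded.**
4. Beat for three 10-second bursts, cooling in between. Leave on ice for 10 minutes so that the membranes dissolve.
5. Centrifuge for 5 minutes at 21,000 × g and transfer 90 µL. Centrifuge this for 10 minutes at the same speed and save 50 µL. Taking only part limits carryover of debris.
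6. Blot 30 µg in LDS sample buffer. Divide each lane's pS65-Ub signal by its total-protein stain to correct for loading.
7. Include the Pink1-null sample to identify nonspecific bands, and wild types given 5 mM paraquat for three days to show that detection works.

Expect a strong mutant lane and a nearly empty background lane. Record an empty lane as "not detected", since young wild types contain traces below the reach of this blot.

If later work requires fractions, first run every pellet and supernatant against total lysate for each genotype, and proceed only if the difference survives. Good ATP5A recovery is no substitute, because the damaged mitochondria are depleted of that marker.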